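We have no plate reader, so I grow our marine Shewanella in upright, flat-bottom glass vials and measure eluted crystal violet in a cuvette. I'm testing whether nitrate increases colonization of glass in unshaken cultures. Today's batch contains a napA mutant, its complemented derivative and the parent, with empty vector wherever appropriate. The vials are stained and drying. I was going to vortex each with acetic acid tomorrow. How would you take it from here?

Hold off on vortexing. A standing vial has an aerated band at the waterline and an oxygen-depleted base, and nitrate may promote attachment mostly on the base. Empty vector sometimes swells the band enough to mask a doubling once they are mixed.

1. Photograph every vial in profile and through its base under fixed lighting. Rate the two deposits independently.
2. If bands are prominent, pipette in a recorded volume of 30% acetic acid that barely covers the base. Cap, leave undisturbed for 15 minutes and collect it. Then submerge the band in a second measured volume for 15 minutes.
3. Dilute to fill your cuvette. For each extract, calculate (A590 − matching blank) × dilution × extraction volume, and compare nitrate responses region by region.
4. Repeat with plasmid-free parent and mutant alongside, with and without nitrate, because your vector's influence is unknown.

Sequential elution has not been validated. Use spare vials to confirm a clean base, an undamaged band and combined recovery matching single-step elution. If it fails, quantify the base images. Check complementation through nitrite formation.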